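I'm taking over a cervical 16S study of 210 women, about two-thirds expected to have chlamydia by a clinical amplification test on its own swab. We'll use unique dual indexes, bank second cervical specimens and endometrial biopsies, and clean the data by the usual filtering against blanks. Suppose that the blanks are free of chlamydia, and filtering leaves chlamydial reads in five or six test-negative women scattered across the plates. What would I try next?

Everyone will suggest index hopping, but unique dual indexes should remove nearly all of that. I notice instead that calling the filter a failure assumes that another specimen's negative result is the truth. Analytical sensitivity only counts once organisms are in the reaction. Light infections, or ones at another site, probably sometimes never get there, and when most people are infected, such misses weigh heavily among the negatives.

With around 70 negatives and 95% clinical sensitivity, I'd expect roughly six infected women, enough to explain the leftovers. Filtering harder would erase real signal and keep them as controls, perhaps including some with upper-tract infection.

So I'd go to the freezer next. At this prevalence, such reads can mostly be missed infections, despite the diagnostic's better detection limit, though the evidence is too slight to relabel on reads alone. I'd separately extract the banked cervical and endometrial specimens and run replicate C. trachomatis qPCR, with blanks and women negative by both methods. If those women amplified just as often, I'd distrust the result. Otherwise I'd reclassify confirmed cases, record endometrial status separately, and save the old labels for a sensitivity analysis.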